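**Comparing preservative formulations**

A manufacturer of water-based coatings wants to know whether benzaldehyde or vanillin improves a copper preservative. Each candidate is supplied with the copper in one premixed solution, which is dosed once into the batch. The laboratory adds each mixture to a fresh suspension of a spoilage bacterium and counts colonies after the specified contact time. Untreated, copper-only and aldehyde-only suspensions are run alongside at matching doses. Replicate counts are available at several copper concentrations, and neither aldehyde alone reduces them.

Before analyzing such counts, ask whether the tested exposure matches the intended claim. When an aldehyde can reach cells either before copper or with it, a single schedule may mislead. In *Mycobacterium tuberculosis*, methylglyoxal enhances killing alongside copper but appears protective in advance, and para-hydroxybenzaldehyde shows roughly the reverse pattern. A general claim that a compound cannot sensitize would therefore require both schedules.

This product, however, delivers both ingredients from one solution in a single dose. The bacteria meet them together in use, just as they did in the assay. A pretreatment arm would represent an exposure that the product does not create, so the existing design is appropriate.

Proceed with the ordinary comparison. For each formulation and copper concentration, calculate:

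I = log10(mixture / aldehyde only) − log10(copper only / untreated).

A negative value indicates improved killing, with −1 corresponding to tenfold lower survival than the separate effects predict. Use concentrations at which copper alone leaves countable survivors, and express empty plates as bounds. Advance the formulation with the most negative reproducible values, describing the result as applying to the premix.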